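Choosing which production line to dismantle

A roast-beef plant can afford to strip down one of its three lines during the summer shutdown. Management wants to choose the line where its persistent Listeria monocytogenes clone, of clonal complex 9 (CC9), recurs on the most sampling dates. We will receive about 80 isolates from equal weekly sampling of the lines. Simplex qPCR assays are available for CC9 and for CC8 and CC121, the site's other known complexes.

Keep every CC9-negative isolate as a candidate until it is positively identified. Members of a meat-plant CC9 clone can lack the assay's target, lmo1118, and those members test negative. A line harboring them could wrongly rank last.

1. Prepare duplicate 10 μL simplex reactions with 1 μL DNA (5–15 ng/μL), 5 μL 2x master mix, and 0.3 μM of each primer and probe. Run 95°C for 2 min, followed by 40 cycles of 95°C for 3 s and 60°C for 30 s. Keep DNA in this range because Ct depends on input.

2. Accept only clear positives, starting the local cutoff at Ct < 18. Wrong-complex signals can pass the published Ct ≤ 25, and the stricter value largely prevents those calls. It comes from one laboratory's modified simplex GenoListeria assays with PerfeCTa ToughMix low ROX.

3. Test for CC9, then CC8 and CC121, carrying negative and intermediate results forward. A clear positive for another complex justifies exclusion and saves sequencing.

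4. Run prs/plcA species qPCR on the remainder. This checks that the unassigned isolates are L. monocytogenes.

5. Sequence all isolates still unidentified. Assign complexes by multilocus sequence typing (MLST), and assess relatedness to the resident clone by whole-genome MLST. This is the step that recovers marker-negative members, which can account for roughly a tenth to a third of an affected clone's isolates. It works because complexes are defined by seven housekeeping genes, regardless of lmo1118.

6. Search any qPCR-negative CC9 genome for lmo1118 with BLAST. Absence indicates a missing target, while an intact target points to a failed reaction. The isolate counts as CC9 in both cases.

7. Combine the clear CC9 positives with the clone members recovered by sequencing, and count positive dates for each line. Recommend dismantling the line with the highest combined count.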